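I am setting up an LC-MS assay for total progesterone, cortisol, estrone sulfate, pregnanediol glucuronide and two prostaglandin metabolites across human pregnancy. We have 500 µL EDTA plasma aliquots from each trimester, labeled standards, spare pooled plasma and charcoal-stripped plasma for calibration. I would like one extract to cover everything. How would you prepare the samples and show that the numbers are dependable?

Build your preparation around a short protease treatment. Precipitation alone can bury bound hormones in the pellet, and the familiar fix, phosphoric acid, can diminish recovery.

Once the labeled standards have mixed in, pipette 10 µL of proteinase K (20 mg/mL) and 10 µL of CaCl2 (0.25 M) into each aliquot. Shake hard for 15 minutes at 37 °C. Follow with 250 µL of ZnSO4 (0.1 M) and 500 µL of cold methanol, mix for 10 minutes at 4 °C, and centrifuge cold. Combine 750 µL of the clear liquid with 450 µL of water to reach 25% methanol. Apply this to 20 mg of conditioned HLB, then pass through 1 mL each of water, 5% acetonitrile and acetonitrile, keeping the last.

The evidence rests on one laboratory, so test digestion against no digestion at three spike levels. Percent recovery is 100 × (raw area spiked before preparation)/(raw area spiked afterwards), corrected for the supernatant fraction taken. Stripped plasma may not mimic native binding, so also compare endogenous yields in pregnant and nonpregnant pools. Finish with an enzyme blank and reference plasma.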